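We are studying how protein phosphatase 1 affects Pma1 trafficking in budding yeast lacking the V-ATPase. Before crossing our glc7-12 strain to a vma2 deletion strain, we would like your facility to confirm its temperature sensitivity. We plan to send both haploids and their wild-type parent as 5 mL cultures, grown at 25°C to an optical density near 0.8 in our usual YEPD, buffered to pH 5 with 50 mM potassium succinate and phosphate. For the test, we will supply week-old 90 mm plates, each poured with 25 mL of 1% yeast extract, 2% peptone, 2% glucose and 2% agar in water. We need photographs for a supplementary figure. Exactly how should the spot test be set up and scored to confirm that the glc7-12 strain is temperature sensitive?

What comparison do I need? I need glc7-12 to grow at 25°C and fail at 37°C while its parent grows at both, on otherwise identical plates.

Does it matter that the cultures are buffered and the plates are not? Salts or pH can modify temperature sensitivity, so I check the carryover. A 5 µL spot of 50 mM buffer dispersing into 25 mL gives 50 mM × 5/25,000 = 0.01 mM. Even a hundredfold higher local concentration would offer no meaningful osmotic support.

Will the vma2 deletion grow? It fails near pH 7.5, but plain YEPD is mildly acidic, so I expect growth, perhaps slower. Its behaviour does not decide the glc7-12 result anyway. Nor does a week's ordinary plate storage concern me.

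Will the dilutions span a useful range? Assuming 10 million cells per mL per optical density unit, 5 µL at 0.5 contains 10,000,000 × 0.5 × 0.005 = 25,000 cells. Four tenfold dilutions leave 25,000/10,000, or two to three cells. A threefold error would still give a series from confluent growth to separate colonies.

How would I set it up, then? I would use your plates as supplied, adjust each culture to an optical density of 0.5 in sterile water, and make four serial tenfold dilutions. I would spot 5 µL of all five concentrations, with all three strains on each of four plates. Once the spots had dried, I would incubate two plates inverted at 25°C and two at 37°C, photographing them at 48 and 72 hours with identical settings.

What would I accept as confirmation? I would record the last dilution showing growth in each row. On both replicates, glc7-12 should be within about one step of its parent at 25°C, and absent or at least three steps behind at 37°C, disregarding a faint film in the densest spot. I am fairly confident that this standard test will show that pattern.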